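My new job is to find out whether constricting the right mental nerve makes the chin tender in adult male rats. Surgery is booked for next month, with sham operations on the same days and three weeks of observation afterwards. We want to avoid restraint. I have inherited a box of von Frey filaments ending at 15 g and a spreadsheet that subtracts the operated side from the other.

First I need heavier filaments. Rats chase approaching objects unless occupied, so I will spend about 12 days teaching them to rear and eat biscuit steadily from my fingers. Chin thresholds while eating average around 16–32 g, beyond my box.

I will use 1.6, 2, 4, 8, 15, 26, 33 and 40 g and collect three baselines, testing in the home cage after an approved overnight fast. Starting at 8 g, I go down after a flinch and up otherwise, for six responses around threshold per side. Slow turning and sniffing count as negative. The threshold is 10^(X + 0.20k), with X the log10 final force and k from Dixon's table. Nonresponders get a flagged 40 g.

The spreadsheet needs changing too. The uninjured side can climb after surgery, opening a gap although the injured side never became tender. That observation comes from one laboratory, so I will check each side against its baseline and shams, keeping rewards and fasting fixed. I may find no mechanical hypersensitivity at all.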